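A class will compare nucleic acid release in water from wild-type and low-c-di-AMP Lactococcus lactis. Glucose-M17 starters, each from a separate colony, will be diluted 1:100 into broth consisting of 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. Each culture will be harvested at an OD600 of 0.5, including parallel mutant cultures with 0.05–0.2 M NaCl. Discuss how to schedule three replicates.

**Model answer**

A slower-growing mutant might seem likely to supply less material, but harvesting by density deals with that.

The rich starter needs more thought, since earlier feeding can shape a later measurement and might call for extra passages in the timetable. Mice reared on vitamin A-rich chow keep expressing a vitamin-induced protein for weeks after the responsible receptor is deleted, perhaps because existing protein lingers.

In L. lactis, glucose-M17, heart infusion or salt can disguise the mutant's fragility when cells are harvested from them. Here, though, the main comparison completes its growth in unsalted glucose-yeast extract, the medium that reveals the defect. A glucose-M17 starter diluted a hundredfold is the normal way to begin.

An ordinary schedule is therefore sound, with no additional passage. Set up starters the evening before each of three days. Each day, grow both strains and the salted rescue controls, process each on reaching the target density, and compare them on one gel. Look for consistently stronger bands from the mutant, diminished by salted growth.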